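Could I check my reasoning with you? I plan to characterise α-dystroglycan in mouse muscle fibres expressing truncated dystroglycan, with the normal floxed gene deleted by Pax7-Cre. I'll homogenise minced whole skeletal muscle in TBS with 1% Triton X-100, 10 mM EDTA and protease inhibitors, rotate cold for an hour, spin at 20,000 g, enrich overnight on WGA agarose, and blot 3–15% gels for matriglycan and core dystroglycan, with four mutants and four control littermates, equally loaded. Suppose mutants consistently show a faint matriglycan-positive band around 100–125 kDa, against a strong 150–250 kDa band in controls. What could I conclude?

The difficulty is what your extraction collects. Minced muscle includes intramuscular nerves, whose Schwann cells escape Pax7-Cre deletion and make matriglycan-positive α-dystroglycan of about 120 kDa. Triton solubilises their membranes, EDTA releases α-dystroglycan from its calcium-dependent attachment to laminin, and WGA concentrates it alongside the fibre protein.

Nerve contributes little of the total, but a faint band after enrichment needs little, and its size falls within your window. It would recur in every mutant and could be obscured by the strong smear in controls, so equal loading and littermates do not exclude it. Incomplete deletion is less convincing, since residual normal fibre protein should run at 150–250 kDa.

You could conclude that mutant muscle has lost its normal, highly glycosylated α-dystroglycan, but not yet that the truncated protein carries short matriglycan. A core band at the same position would help, but could be unmodified truncated protein overlapping the nerve signal. Process Pax7-Cre floxed muscle lacking the truncated construct identically, with sciatic nerve alongside, and stain sections for matriglycan with a Schwann-cell marker. An equally strong band in the null would indicate a non-fibre source. Extra signal in your mutants, with sarcolemmal staining, would support short matriglycan on fibre protein.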